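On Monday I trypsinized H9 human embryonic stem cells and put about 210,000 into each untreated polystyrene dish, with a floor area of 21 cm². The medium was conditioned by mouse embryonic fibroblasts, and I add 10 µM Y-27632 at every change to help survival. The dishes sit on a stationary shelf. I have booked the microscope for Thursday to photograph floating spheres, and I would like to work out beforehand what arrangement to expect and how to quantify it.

Human ES cells hold together through junctions that need active myosin II. Rho activates ROCK, ROCK inhibits myosin phosphatase, and myosin therefore stays active. Continuous Y-27632 interrupts that chain, so the junctions loosen.

Spheres would also require the cells to stay off the plastic. With both inhibitor and conditioned medium, however, they attach to untreated polystyrene. The mechanism is unresolved, though the medium probably supplies attachment factors. Most would fail to attach without the drug, and substituting mTeSR would also prevent attachment. On Matrigel, your medium and dose would give colonies.

Finally, 210,000 cells divided by 21 cm² is 10,000 cells/cm², so few cells start with close neighbors. Weak junctions, attachment and low density together predict separate cells on the dish floor.

1. Keep the inhibitor present and focus on the plastic on Thursday. Look for compact cells with large nuclei.

2. Stain for Oct3/4 and E-cadherin. An intact junction appears as a line, so define the contact index as J/N, where N counts Oct3/4-positive cells and J counts those among them with linear E-cadherin at shared borders. A blot could miss the change because total protein can remain constant.

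3. Score about 50–100 cells in at least five areas, in three independent experiments. Use colony controls to settle your dose and density.

4. Split every 3–4 days. With doubling taking a little over 30 hours, local crowding produces small clusters by day 5.

5. Verify self-renewal and potency through Oct3/4 and Nanog expression, differentiation into three germ layers and the return of colonies on inhibitor-free Matrigel.

If you need embryoid bodies, start again with about ten million cells per untreated 10 cm dish, using unconditioned medium and no inhibitor.

Support for this behavior comes from a single laboratory, without quantified attachment or reported karyotypes, so inspect both liquid and surface, and karyotype long-term cultures.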